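A hasty reader, seeing soil release less of its own carbon as carbon dioxide after sugar is added, would say that decomposition has slowed. Yet ammonium production can rise at the same time. Possibly the microbes are burning the sugar while still dismantling organic matter for nitrogen.

Yeast can mislead too. Recycling of its endoplasmic reticulum is scored by cleavage of a fluorescent tag. The reducing agent DTT triggers recycling but probably hinders cleavage, so a strong response looks weak.

In both, the treatment seems to alter the step that turns an event into a measurement.

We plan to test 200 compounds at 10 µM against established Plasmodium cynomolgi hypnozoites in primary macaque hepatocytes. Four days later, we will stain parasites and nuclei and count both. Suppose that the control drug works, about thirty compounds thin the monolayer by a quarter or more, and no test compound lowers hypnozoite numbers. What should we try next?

This assay also relies on treated cells to make the event visible.

| Case | Event | Step needed to see it | Possible interference |
|---|---|---|---|
| Soil | Decomposition | Respiring soil carbon | Sugar |
| Yeast | Recycling | Cutting the tag | DTT |
| Liver | Parasite damage | Clearing the parasite | Host toxicity |

Activity could thus be underestimated in the thinned wells, and raising the dose could bury it further.

In P. vivax, hypnozoite counts often rebound at toxic doses, possibly because clearance needs healthy hepatocytes. A selective compound can therefore look inactive at 10 µM. For P. cynomolgi, treat this as a suspicion to check.

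Soil and yeast call for another readout, but here dilution may separate the two effects. Retest every compound causing roughly 20% or greater nuclei loss at 1 and 0.1 µM, despite its unchanged parasite count. A masked active should lower counts where nuclei are spared. Expect most to be nonselective, and confirm any exceptions with a full dilution series in duplicate.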